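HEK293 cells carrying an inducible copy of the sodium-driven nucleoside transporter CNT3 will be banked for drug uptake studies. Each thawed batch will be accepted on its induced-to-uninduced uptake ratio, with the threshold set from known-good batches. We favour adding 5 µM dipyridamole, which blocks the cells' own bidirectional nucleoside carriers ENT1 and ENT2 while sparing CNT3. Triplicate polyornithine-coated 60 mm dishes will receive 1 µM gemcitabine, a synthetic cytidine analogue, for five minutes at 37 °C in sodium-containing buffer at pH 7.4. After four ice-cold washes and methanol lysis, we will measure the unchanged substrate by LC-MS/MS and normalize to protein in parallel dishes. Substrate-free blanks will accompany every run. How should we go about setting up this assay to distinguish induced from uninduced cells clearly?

Gemcitabine can enter these cells through CNT3 or through their own carriers, so does dipyridamole leave a clean contrast? At 5 µM it should strongly inhibit ENT1 and substantially inhibit ENT2. That reduces entry into uninduced cells and also closes the main route by which induced cells would leak accumulated drug back out. Both effects widen the ratio, while the sodium gradient keeps CNT3 working.

Once inside, will the drug remain in the form being measured? Deoxycytidine kinase phosphorylates it and cytidine deaminase can deaminate it, and either product escapes an assay for the parent compound. Some loss is likely even in five minutes. However, both groups have the same enzymes, and rapid concentrative uptake should maintain a much larger free pool in induced cells. Metabolism would remove a similar or greater fraction of the small uninduced pool. It would complicate an absolute transport rate, but should preserve a ratio judged against good batches handled identically.

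Is there enough to detect? A few million cells hold several microlitres of water, so merely matching the external 1 µM gives several picomoles, comfortably measurable by LC-MS/MS. Induced cells should exceed that, and even a small fraction of it in uninduced cells should be measurable. A couple of millilitres of buffer would supply about two nanomoles, so depletion should be modest.

What might the washes leave behind or take away? If each dilutes the residual liquid thirtyfold, four reduce those nanomoles to a few femtomoles. Cold slows efflux, and polyornithine helps keep loosely adherent HEK293 cells on the dish. Methanol then stops metabolism, the parallel dishes account for differences in cell mass, and the blanks reveal interfering peaks.

I am fairly confident this design will separate induced from uninduced cells clearly, and none of these losses gives me a reason to change it. Go ahead as planned, with 5 µM dipyridamole in both groups and the acceptance threshold set from the known-good batches.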